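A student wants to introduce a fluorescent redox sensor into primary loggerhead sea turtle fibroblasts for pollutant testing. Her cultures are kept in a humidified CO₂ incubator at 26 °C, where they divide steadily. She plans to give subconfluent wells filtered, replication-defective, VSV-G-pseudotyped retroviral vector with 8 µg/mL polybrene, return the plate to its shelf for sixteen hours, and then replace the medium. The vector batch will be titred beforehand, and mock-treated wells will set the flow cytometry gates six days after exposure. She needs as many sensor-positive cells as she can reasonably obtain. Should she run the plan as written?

Can this vector enter turtle cells at all? VSV-G has a very broad host range, so I expect it can. Is cell division a problem? Some retroviral vectors need mitosis, but her cultures divide steadily. The polybrene dose is ordinary, and mock wells will handle autofluorescence. Six days should allow reasonable expression.

What differs from a routine transduction, then? The plate goes back to 26 °C. That suits the cells, but the vector's machinery comes from mammalian viruses. Its reverse transcriptase works best near mammalian body temperature. Uptake and endosomal trafficking also tend to slow with cooling. Healthy growth does not tell me that these early steps will be efficient.

Would the titre expose this? Probably not. Titres are usually measured on mammalian cells at 37 °C. A good batch could still give few positive turtle cells.

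Could cooling help by preserving the particles? They do last longer in the cold, and transduction at 32 °C often works well. But 26 °C is eleven degrees below the usual setting. I suspect that slower entry and reverse transcription would outweigh the gain.

Can the cells tolerate temporary warmth? Loggerheads are ectotherms, and their embryos develop at temperatures above 30 °C. I expect sixteen hours of moderate warming to be tolerable. I am less sure about 37 °C, so survival needs checking.

My judgment is that the written plan probably sacrifices yield, though I cannot say how much. She should do the sixteen-hour exposure in a warmer CO₂ incubator, then replace the medium and return the cells to 26 °C. I would first try a few wells at 32 °C and 37 °C beside a 26 °C reference. She should use whichever gives the most live, sensor-positive cells on day six.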